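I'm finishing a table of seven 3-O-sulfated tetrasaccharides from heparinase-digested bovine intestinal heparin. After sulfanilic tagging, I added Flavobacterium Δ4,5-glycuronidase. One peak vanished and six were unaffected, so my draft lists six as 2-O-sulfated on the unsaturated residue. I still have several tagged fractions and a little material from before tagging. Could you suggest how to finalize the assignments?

Return those six entries to "unassigned." This class of tetrasaccharide commonly withstands glycuronidase despite having a free 2-OH. The enzyme favors a 6-O-sulfated neighboring glucosamine, and your source is low in 6-O-sulfation, which probably contributes. The failure rate is not firmly established, so test each peak.

First, incubate 100 µL of tagged material, diluted three- to fivefold in 5 mM sodium phosphate at pH 7.0, with 20 milliunits of Δ4,5 2-O-sulfatase alone. Allow 24 hours at room temperature, with a no-enzyme control and ideally a known positive.

Second, use LC-MS and the 265 nm signal to match shrinking peaks to growing ones that weigh 79.96 Da less and elute elsewhere. The products may already occur in your fractions, and partial conversion may mean coeluting isomers. Don't demand that glycuronidase cleave the products, since they can resist too.

Third, measure the untagged compounds' maxima near 232 nm beside knowns of both types. Expect terminal 2-O-sulfation to subtract about 2 nm.

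Finalize entries where the sulfatase and spectra concur, and flag the rest as provisional. Your vanished peak already has support for a free 2-OH.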